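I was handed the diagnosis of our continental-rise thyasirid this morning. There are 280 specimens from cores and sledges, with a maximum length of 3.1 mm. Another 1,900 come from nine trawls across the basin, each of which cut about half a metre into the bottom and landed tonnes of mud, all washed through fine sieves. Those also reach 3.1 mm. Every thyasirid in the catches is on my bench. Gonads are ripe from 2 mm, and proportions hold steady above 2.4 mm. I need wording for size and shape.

My first thought is to call it minute. Is there any reason to hold back? There would be if I had only the cores and sledges. Shallow tows and small patches of seabed can all overlook big individuals, perhaps because those sit deeper or are thinly scattered. Ripe gonads would not rescue me then, as growth can continue past maturity.

Here, though, most of the material came from deep cuts through a great deal of sediment, spread over the basin. That is where bigger animals should have turned up, and the ceiling is the same. I have all the thyasirids in front of me, so no large ones have gone elsewhere under another name. The steady proportions also tell me that the outline has settled.

I will therefore write an ordinary diagnosis. I will measure length, height and width, describe the lunule, sulcus and sculpture from the largest intact shells, and list the gear under material examined. The size sentence will read: "Shell minute, to 3.1 mm; gonads ripe from 2 mm." No further collecting is needed.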